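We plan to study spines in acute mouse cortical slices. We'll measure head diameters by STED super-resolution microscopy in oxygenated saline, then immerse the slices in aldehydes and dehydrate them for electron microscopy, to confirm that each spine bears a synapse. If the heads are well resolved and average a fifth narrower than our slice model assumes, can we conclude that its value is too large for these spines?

Small dimensions in a study involving chemical preservation do catch my eye, because processing can deform soft structures. Fly clock neurons even lose their fine protrusions when fixed, probably through poor stabilisation. In cortical slices, fixation and dehydration can narrow heads by about your margin while sparing postsynaptic densities. Labs differ on this, so diameters taken from such sections need checking, with ×1.22 as a provisional correction.

But the treatment has to precede the measurement. Your diameters come from living tissue, and the sections only establish that a synapse is present. Provided the difference holds across animals, conclude that the model's value is too large, and use your diameters as measured.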